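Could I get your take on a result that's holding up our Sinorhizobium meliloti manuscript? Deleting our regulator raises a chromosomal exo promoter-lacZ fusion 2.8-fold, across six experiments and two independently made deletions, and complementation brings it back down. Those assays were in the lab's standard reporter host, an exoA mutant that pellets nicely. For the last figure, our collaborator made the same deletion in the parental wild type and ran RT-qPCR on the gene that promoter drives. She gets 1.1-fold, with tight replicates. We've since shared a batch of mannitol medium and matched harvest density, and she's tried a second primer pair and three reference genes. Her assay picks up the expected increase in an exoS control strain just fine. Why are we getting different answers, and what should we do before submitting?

My best bet is that both results are right and the effect depends on the exoA background. Blocking succinoglycan assembly can tie up lipid carrier and perturb the envelope, which could alter ExoS/ChvI or other signaling and make your regulator matter more. Complementation shows that the effect is real in that host, but doesn't extend it to wild type.

1. Run RT-qPCR on your existing exoA pair, measuring both lacZ and the native transcript. If both rise, background is the likely explanation. If only lacZ rises, suspect the fusion's boundaries or differences in transcript stability. If neither does, look at translation or OD normalization. Check that the exoA allele or fusion insertion doesn't disrupt the native transcript you amplify.

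2. Meanwhile, transduce the fusion into her wild type and deletion with phiM12, confirming that they stay Calcofluor bright, since exoA may cotransduce. Assay all four strains together, normalizing to protein. Diluting viscous cultures and spinning harder helps them pellet.

3. If the effect tracks with the host, restore exoA function and see whether it disappears. If it persists, sequence both parents, checking expR in particular.

I'd hold submission for these few weeks. If the effect requires exoA loss, show both backgrounds and narrow the claim accordingly. If it's confined to the fusion, drop the claim that the regulator controls native transcript levels.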